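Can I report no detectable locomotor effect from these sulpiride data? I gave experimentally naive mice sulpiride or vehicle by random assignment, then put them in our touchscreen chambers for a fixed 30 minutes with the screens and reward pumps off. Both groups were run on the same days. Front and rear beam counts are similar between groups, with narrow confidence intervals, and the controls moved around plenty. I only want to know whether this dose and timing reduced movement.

Spontaneous movement can be more sensitive to a dopamine antagonist than extensively trained, cued responding. That causes trouble when someone sees a steady breakpoint or quick reward collection in a practised animal and concludes that locomotion must be normal too. Those actions can hold up while the animal moves around less, so activity needs its own analysis.

Your mice were naive, however, and had no cues to follow or rewards to collect. Their beam counts already measure spontaneous movement, and no trained performance is standing in for it. The ordinary reading is right.

Compare the groups as usual, and give the drug minus vehicle difference and its confidence interval for each beam. Raw counts are fine because every session lasted 30 minutes. Your active controls also mean that there was room to see a decline.

You can write that sulpiride produced no detectable change in locomotion at this dose and injection delay. State both in the report, and use the lower confidence limits to show how large a reduction remains compatible with your data.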